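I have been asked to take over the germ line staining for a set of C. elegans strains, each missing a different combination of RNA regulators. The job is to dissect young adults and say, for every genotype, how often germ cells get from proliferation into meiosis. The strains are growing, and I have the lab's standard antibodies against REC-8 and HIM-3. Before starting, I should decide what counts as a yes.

Ordinarily I would require HIM-3, but removing RNA regulators can erase that signal without stopping entry. It does so in gld-1 gls-1. The evidence covers one allele combination, so I will test both HIM-3 and phospho-specific SUN-1 staining in each unfamiliar strain. My yes will be a strong fall in nucleoplasmic REC-8, with crescent-shaped nuclei and a region of envelope phospho-SUN-1 beyond it, even if HIM-3 is blank. My no will require nucleoplasmic REC-8 throughout, without crescents or either meiotic marker. A good wild-type stain cannot tell me whether a mutant expresses HIM-3.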